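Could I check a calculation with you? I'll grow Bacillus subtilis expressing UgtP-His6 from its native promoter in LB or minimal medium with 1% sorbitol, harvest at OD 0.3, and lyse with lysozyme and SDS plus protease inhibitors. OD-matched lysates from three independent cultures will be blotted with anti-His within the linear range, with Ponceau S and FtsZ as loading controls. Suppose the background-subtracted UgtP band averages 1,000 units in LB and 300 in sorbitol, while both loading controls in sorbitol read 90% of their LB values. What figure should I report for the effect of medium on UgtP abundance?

Let's put the raw ratio on the board first: 300 divided by 1,000 is 0.30. Both loading controls say that the sorbitol lanes contain 90% as much material, so we divide 300 by 0.90 and get about 333 units at equal loading.

We might worry that cells are smaller in sorbitol, so equal OD does not mean equal cell numbers. That would matter for molecules per cell, but we are measuring UgtP relative to total protein. Ponceau and FtsZ agree, and the signals are in the linear range. We would need a roughly threefold loading error to erase the effect, and we see only 10%.

Could the His tag alter stability? The same fusion is present in both media, so any constant effect on stability or detection cancels in our ratio. To create this result, six histidines would have to cause a threefold difference that depends on the medium. That is possible in principle, but nothing here suggests it, and nutrient-dependent abundance fits UgtP's role in linking nutrient supply to cell size.

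We can report that UgtP-His6 abundance in minimal sorbitol medium is about 33% of that in LB after loading correction, which is a threefold reduction, or about 67% lower, relative to total protein.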